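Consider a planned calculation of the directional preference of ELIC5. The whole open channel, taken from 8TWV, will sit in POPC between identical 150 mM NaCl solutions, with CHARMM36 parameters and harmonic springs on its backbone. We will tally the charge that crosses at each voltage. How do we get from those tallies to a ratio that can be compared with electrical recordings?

Net charge Q crossing in time t at voltage V gives conductance G = Q/(tV). Springs confine the protein near reference coordinates X, so the measured ratio is really R(X) = G_out(X)/G_in(X).

Recordings give about the same conductance, g, both ways. The deposited X gives G_out ≈ g and G_in ≈ g/4, so R ≈ 4. Increasing t reduces noise but leaves X, and hence this false rectification, unchanged. We must replace X by letting the protein move.

Accordingly, apply 5 kcal/mol/Å² backbone springs for 5 ns, fade them over 20 ns, and equilibrate for 25 ns. Evolve four copies for about 1 µs each with no field or backbone springs, securing the agonist at 0.25 kcal/mol/Å². After the RMSD stabilizes, around 500–600 ns, adopt at least two still-open snapshots as new values of X. Restore the backbone springs around each, and measure Q in three 150 ns runs apiece at 0, ±100 and ±250 mV.

Now G_in ≈ g, while G_out overshoots to about 1.75g. Thus R ≈ 1.75, still above one but less than half of 4. Use the relaxed snapshots as X.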